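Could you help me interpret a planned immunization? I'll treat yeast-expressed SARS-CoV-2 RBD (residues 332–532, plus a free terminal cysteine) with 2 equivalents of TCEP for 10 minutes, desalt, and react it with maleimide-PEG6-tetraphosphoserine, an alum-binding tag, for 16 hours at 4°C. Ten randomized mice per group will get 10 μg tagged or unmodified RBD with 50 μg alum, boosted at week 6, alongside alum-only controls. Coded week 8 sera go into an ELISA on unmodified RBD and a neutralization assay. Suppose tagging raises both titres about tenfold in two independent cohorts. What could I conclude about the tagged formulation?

Your ELISA responds to antibodies that bind unmodified RBD, and neutralization to those that block entry through spike. Antibodies against the phosphoserines, PEG or maleimide would score in neither. Any shared purification tag or yeast contaminant could contribute to the ELISA, but would not explain neutralization, and the alum-only sera cover nonspecific inhibition. If tagging did nothing useful, the two RBD groups would look alike.

One concern is that TCEP could open a native disulfide, or that anchoring could hide important epitopes. Brief, mild reduction should favour the exposed terminal cysteine, and both ends of this construct lie away from the receptor-binding motif. More decisively, serious damage would lower neutralization, or raise binding without a matching rise in neutralization. Both rising tenfold argues strongly against that, although subtler shifts in epitope preference remain possible.

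Unequal dosing after conjugation and desalting could also favour one group. However, ordinary protein assay errors are roughly tens of percent, far too small to plausibly explain a tenfold gain in two cohorts.

You could conclude that the tagged formulation is substantially more immunogenic than unmodified RBD on alum, giving about tenfold higher binding and neutralizing titres in mice two weeks after the boost. The parallel rise suggests more antibody of broadly similar neutralizing quality. Alum anchoring is the likeliest explanation, although these data don't separate longer retention from particulate display or orientation, and they don't establish durability, variant breadth or protection.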